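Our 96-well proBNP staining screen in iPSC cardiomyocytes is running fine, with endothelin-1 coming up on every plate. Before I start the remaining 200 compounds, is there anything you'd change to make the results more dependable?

Yes: if you're looking for inducers, run NPPB and NPPA qPCR at 24 hours before calling anything inactive, including earlier negatives. Endothelin-1 is so strong that it can pass while staining misses compounds that raise these transcripts severalfold. Sensitivity may vary by line, so add a moderate control, such as 10 nM bryostatin-1, and let staining exclude compounds only if it reliably detects that. Check RNA yield per well first.

Use your existing plates to set staining pass criteria and a hit threshold now. A Z′ above 0.5 is excellent, and 0.3 to 0.5 is workable with replicates.

Reserve enough of one cell batch, antibody lot and endothelin stock to finish. Spread controls across each plate, match DMSO throughout, and normalize within plates. Run duplicates on separate plates, and repeat a few earlier compounds to catch drift.

Read nuclear counts alongside proBNP, since toxicity can pass for inhibition, and flag wells that lose more than about 25% of their cells. Check hit images for compound fluorescence, then confirm with a dose response in a second differentiation and NPPB qPCR.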